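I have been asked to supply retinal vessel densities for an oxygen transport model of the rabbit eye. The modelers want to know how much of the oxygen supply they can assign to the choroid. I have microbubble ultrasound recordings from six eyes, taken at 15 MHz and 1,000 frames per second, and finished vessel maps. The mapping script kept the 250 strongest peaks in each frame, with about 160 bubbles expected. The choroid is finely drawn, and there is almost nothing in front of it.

If I pass these densities on, the model will credit nearly everything to the choroid, so I must first establish whether the empty retina is real. Allowing 250 peaks for 160 bubbles sounds generous, but clutter and noise compete for those places too. Together with bright choroidal bubbles, they could displace an entire dim layer.

My first job is to rerun one recording with the cap removed and everything else fixed. If connected retinal vessels rise above the scatter in the vitreous, processing erased them. The crowding explanation is inferred from limited evidence, which makes this direct check worthwhile.

I cannot give the modelers that uncapped map either, because false localizations would inflate the density. Usable numbers require cleaning before localization:

1. I will register the frames by phase correlation.
2. I will apply singular value decomposition to blocks of about 800 frames, discarding components before the first inflection of the singular value curve.
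3. If tissue persists, I will add a temporal high-pass filter near 50 Hz. It suppresses axial speeds below sound speed × cutoff / (2 × transmit frequency), about 2.5 mm/s here, so slower flow needs a lower cutoff.
4. I will measure the intensity standard deviation in representative vitreous and subtract it throughout the data.
5. I will split flow toward and away from the probe by temporal frequency sign and process each separately.
6. I will localize with a Gaussian point spread function, comparing 3 × 3 pixels with larger kernels and avoiding any cap that frames regularly reach.
7. I will link detections by optimal assignment and retain tracks of at least 10 consecutive frames.

Before releasing densities, I want nearly empty vitreous, distinct layers and plausible, unforced counts. If the retina remains blank, I will examine filter losses, plane, sensitivity and perfusion, and tell the modelers it was not reconstructed with these settings. They should not enter zero.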